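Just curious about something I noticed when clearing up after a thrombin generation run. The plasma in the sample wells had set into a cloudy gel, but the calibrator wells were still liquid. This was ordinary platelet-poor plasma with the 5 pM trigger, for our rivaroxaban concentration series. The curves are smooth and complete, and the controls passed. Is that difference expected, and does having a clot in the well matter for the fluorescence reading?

Yes, that difference is expected, and the clot doesn't spoil the reading. With smooth, complete curves and passing controls, you can use the run as it is.

- The sample wells receive tissue factor, phospholipid and calcium, so they generate free thrombin, which turns fibrinogen into a cloudy fibrin gel. Clotting needs only a small fraction of the total thrombin, so even wells strongly inhibited by rivaroxaban usually set.
- The calibrator wells receive no tissue factor. The usual calibrator is thrombin trapped in alpha-2-macroglobulin, which can cleave the small fluorogenic substrate but has essentially no access to fibrinogen. These wells are recalcified too, so they sometimes clot later through contact activation, especially if the plate is left standing.

The gel forms at about the end of the lag phase, so nearly the whole of a normal thrombin curve is measured inside a clot. The substrate diffuses freely through it, and fluorescence is much less affected by the cloudiness than absorbance is. That is why the fluorogenic method works in ordinary plasma, whereas the older chromogenic version needed defibrination.

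When clearing up, don't read the firmness of the gel as a guide to drug effect. Lag time and peak height are the useful measures for your series, as both generally respond more strongly to rivaroxaban than endogenous thrombin potential does.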